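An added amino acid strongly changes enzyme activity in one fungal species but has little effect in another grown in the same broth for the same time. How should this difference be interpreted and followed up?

The species may regulate the enzyme differently, but I would first suspect that they were in different physiological states. After the same time in the same broth, one may have exhausted its nitrogen or carbon while the other has plenty, which changes what an added amino acid does.

I would follow up in this order, with three independent cultures per condition.

1. Run a time course with and without the amino acid, measuring biomass, pH, residual sugar, free amino acids, ammonium and activity per unit biomass. Stage cultures by what remains in the broth, since biomass can keep rising after amino acids run out. Then repeat the addition when both have similar amounts left, with half or more of the original amino acids as a starting guide. If the responses now agree, timing explains the difference.
2. Transfer washed, actively growing mycelium into buffered, defined medium with 0, 1 or 10 mM amino acid, and sample at about 2, 6 and 24 hours. Include ammonium at equal nitrogen, since a similar response suggests general nitrogen regulation.
3. Measure amino acid disappearance, because the unresponsive species may take it up poorly or consume it before you sample.
4. Add the amino acid directly to the enzyme assay to check for inhibition, activation or interference. Assay both broth and mycelium, since the species may differ in secretion.

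If the contrast survives these checks, a regulatory difference is likely. Measure the enzyme's transcript by RT-qPCR, and test two or three isolates of each fungus before calling it a species trait.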